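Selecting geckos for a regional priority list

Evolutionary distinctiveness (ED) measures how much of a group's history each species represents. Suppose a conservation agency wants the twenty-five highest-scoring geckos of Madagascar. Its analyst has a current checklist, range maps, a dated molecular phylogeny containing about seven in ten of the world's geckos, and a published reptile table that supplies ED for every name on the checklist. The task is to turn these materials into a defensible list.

When a table contains more species than its source tree, some entries have been imputed. Simply sorting it lets the imputation rule choose winners. Assigning a genus or family mean tends to add about two fifths to a score, whereas apportioning relatives' ED tends to remove a third to a half. Hybrid rules may balance out overall while misjudging particular species or clades. Discounting every score is also unwise, because omitted relatives need not noticeably inflate tree-derived values overall.

Begin by establishing each score's origin and any imputation method. Tally imputed geckos above and around the cutoff, and examine low scorers as well. If none could plausibly qualify, even allowing for underestimation, further precautions matter little.

Otherwise, the essential remedy is to estimate where missing species belong and calculate afresh. Obtain the best-sampled dated phylogeny of all geckos. Hold its molecular topology constant, restrict each missing species to its genus or family, and draw many complete trees, for example using PASTIS and MrBayes under a pure-birth prior.

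On each tree, divide every branch length L by its number of descendant species n, and sum along the path from root to tip: ED = Σ(L/n). The R function picante::evol.distinct does this with type = "fair.proportion". Order species by their medians, restrict the list to Madagascar afterwards, and report the proportion of trees in which each qualifies. Even these values depend on taxonomy, since excessive splitting lowers ED.

Published findings are not uniform, so verify the pattern in geckos. Graph old values vertically against new ones horizontally, with a colour for each method. Summarise each group by median log(old/new), where positive values indicate overestimation, and inspect clades individually. Should tree-derived values leave the 1:1 line, examine dates and sampling.

Where recalculation is impossible, rank the tree-derived entries and decide the rest on independent evidence. A gecko whose split from its nearest living relative exceeds the cutoff ED has a claim however low its imputed score. Species with no such evidence for or against remain unresolved.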